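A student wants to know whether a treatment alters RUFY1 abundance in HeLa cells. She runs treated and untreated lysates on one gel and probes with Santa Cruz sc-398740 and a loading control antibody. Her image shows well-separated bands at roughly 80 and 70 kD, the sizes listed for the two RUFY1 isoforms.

**Which signal should she measure?**
She should measure the 80 kD band alone. In HeLa, this antibody's 70 kD band persists after RUFY1 knockdown, marking it as non-specific. Including it would mute real changes.

**What should she calculate and report?**
She should subtract background, divide by the loading control, and scale to the untreated mean. The result describes long-isoform RUFY1 and should not be called total.

**How can she confirm her choice?**
Because the supporting evidence is limited, she should run her own knockdown of both isoforms and see which band fades.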